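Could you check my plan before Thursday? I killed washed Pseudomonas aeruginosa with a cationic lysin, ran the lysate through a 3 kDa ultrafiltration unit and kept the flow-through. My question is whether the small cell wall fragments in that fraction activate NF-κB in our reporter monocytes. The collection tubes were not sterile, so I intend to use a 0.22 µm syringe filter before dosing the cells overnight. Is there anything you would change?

Go ahead and filter. Sterile filtration can erase the signal from crude supernatant of lysin-killed bacteria, possibly because the lysin gathers inflammatory material into aggregates that the membrane catches. Such samples need testing unfiltered, with sterility confirmed on plates. Your fraction, however, has already crossed a 3 kDa membrane, whose pores are far smaller than 0.22 µm. Any such aggregates stayed behind, and your question concerns only the small fragments. Use a low-binding filter, process a lysin-only blank identically, and report the response as the activity of that fraction.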